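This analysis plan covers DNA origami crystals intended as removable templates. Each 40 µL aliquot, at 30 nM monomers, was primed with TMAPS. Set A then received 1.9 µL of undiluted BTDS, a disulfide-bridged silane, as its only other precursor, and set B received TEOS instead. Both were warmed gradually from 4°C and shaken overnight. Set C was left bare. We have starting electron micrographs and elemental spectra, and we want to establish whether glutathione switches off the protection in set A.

A coating's makeup need not match its feed when two precursors compete. If TEOS shares a reaction with BTDS, even a minor share can yield a shell that withstands glutathione, probably because TEOS forms its network sooner. Set A, however, never contained TEOS. We will therefore treat it as the BTDS coating its recipe describes and run the ordinary comparison without reformulating.

1. We will divide each set in two and incubate the halves for three hours, one with fresh 10 mM glutathione and one without. Magnesium stays in the buffer at this stage so that reduction is the only variable.
2. We will wash all portions and hold them in magnesium-free Tris-acetate-EDTA for at least three hours.
3. We will image them by electron microscopy at matched settings and score the crystals as intact, damaged, or disassembled.
4. We will read the controls first. Set C must fall apart and set B must survive, with or without reduction. Otherwise, we will correct the assay before interpreting set A.
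5. We will assess protection from unreduced set A. If it falls apart, the coating is insufficient, and the next batch will receive more BTDS and a longer reaction.
6. We will assess degradation from reduced set A. If it disassembles while its unreduced partner survives, we will conclude that glutathione removes protection.
7. We will report silicon-to-phosphorus ratios before and after reduction as supporting information. Residual silicon will not count as failure, because protection can be lost while more than half of it remains.

Experience with these coatings differs among laboratories, so the analyst should confirm the outcome on a fresh preparation and limit the conclusion to this crystal design.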